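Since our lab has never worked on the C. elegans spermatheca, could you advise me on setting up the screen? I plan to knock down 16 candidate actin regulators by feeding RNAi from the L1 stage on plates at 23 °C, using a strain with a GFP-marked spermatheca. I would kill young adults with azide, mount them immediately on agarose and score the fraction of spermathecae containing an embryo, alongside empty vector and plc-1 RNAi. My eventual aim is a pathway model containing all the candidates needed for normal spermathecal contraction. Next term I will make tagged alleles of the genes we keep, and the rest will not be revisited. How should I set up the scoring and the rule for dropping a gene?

Since dropped genes never come back, we should ask how a real regulator could look normal. Occupancy reflects both how often oocytes enter and how long they stay. Assuming a four-minute transit every twenty minutes, we would see 4/20 = 20% occupied. Tripling transit gives 12/20 = 60%, but if ovulation also slows threefold, we get 12/60 = 20% again. That cancellation holds whatever baseline we assume, and it is a real risk because actin knockdown from L1 can affect the sheath and germline too.

Would sampling hide much? With 100 animals per group, one spermatheca each, the standard error of a difference near 20% is √(2 × 0.2 × 0.8/100), or about six points. We should catch strong trapping but could miss mild defects.

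Immediate mounting and matched controls largely answer worries about azide. However, plc-1 shows only that feeding and scoring work, and cannot tell us that another gene was depleted or lacks a redundant partner.

So let's keep your assay, scoring about 100 stage-matched animals per gene, blind, across three independent runs with sequence-verified clones and both controls. We would repeat any run in which plc-1 fails to cause clear trapping, and keep genes that reproducibly shift occupancy either way.

We need two precautions. On the same slides, we should record whether ovulation is working, looking for normal oocytes and normal numbers and shapes of uterine embryos. Animals with empty uteri, backed-up oocytes or fragments make a gene unresolved, so it stays. Then we should drop a normal-looking gene only after filming several ovulations shows normal entry and transit.

We can be fairly confident of finding strong exit defects this way, but less so of completeness, so the model should describe dropped genes as having no detected RNAi phenotype.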